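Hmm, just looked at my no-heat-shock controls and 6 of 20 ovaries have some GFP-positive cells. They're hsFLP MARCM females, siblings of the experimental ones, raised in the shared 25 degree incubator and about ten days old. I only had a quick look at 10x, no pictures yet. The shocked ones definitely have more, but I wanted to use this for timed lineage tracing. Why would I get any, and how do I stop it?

Most likely it's leaky hsFLP, which is common at 25 degrees. Stem cell clones persist, so they accumulate with age.

1. Check at 40x first. Real clones have cell-shaped GFP, usually in patches, whereas yolk and dying chambers also glow in the red channel. GFP in the same cell type every time suggests incomplete Gal80 repression, which siblings lacking hsFLP would confirm. With actin-Gal4, this may happen in follicle cells from stage 6 onward. If that's where yours are, score only earlier stages.
2. Raise and hold flies at 18 degrees until induction, and log the shared incubator for warm spells.
3. Shock females at two or three days old, and dissect matched unshocked controls at every time point.

Score clones per ovariole, since six positive ovaries could mean only about 2% of ovarioles. That's usually workable if induction is at least tenfold higher. Otherwise, try another hsFLP insertion.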